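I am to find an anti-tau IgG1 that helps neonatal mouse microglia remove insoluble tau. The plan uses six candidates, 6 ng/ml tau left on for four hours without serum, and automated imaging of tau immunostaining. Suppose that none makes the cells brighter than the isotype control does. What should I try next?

Before changing anything, I notice that I'd be judging traffic from a still picture. How much sits at any stage depends on how quickly it leaves, too. Cell-cycle profiles have this weakness: a drug that slows every phase together leaves the proportions normal while cells barely advance.

My stage is the microglial interior, and the way out is digestion. An antibody that hastens it could look useless, and I'd throw it away.

So I'd first reanalyse for dimming. In this system, Fc-competent IgG1 can bring staining down to 0.3–0.7 of control, while preventing Fcγ receptor binding roughly doubles it, probably through poor degradation. I'd rank by the fall in tau spot area per viable cell relative to isotype, across 0.01–10 µg/ml and three preparations. Since masking or blocked entry could also dim cells, I'd check each hit for a rebound with its effectorless variant and for tau loss from the medium.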